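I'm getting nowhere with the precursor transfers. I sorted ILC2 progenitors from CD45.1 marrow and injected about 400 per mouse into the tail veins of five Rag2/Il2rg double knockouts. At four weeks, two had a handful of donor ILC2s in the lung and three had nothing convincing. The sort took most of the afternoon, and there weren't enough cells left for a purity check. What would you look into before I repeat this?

My best bet is that too few live cells reached the circulation. Four hundred can work, but sorter counts overstate recovery, and a long wait followed by a spin and syringe losses can leave very few. I'd pool more donors and aim for 2,000 per mouse. Deplete lineage-positive cells magnetically to shorten the sort, collect into cold, serum-rich medium in coated tubes, spin once and inject within an hour. Use 100 to 150 µl in an insulin syringe, warm the mice, and note any resistance or blanching. Retro-orbital injection under anaesthesia is a good alternative if your protocol allows it.

Next I'd check what you sorted. Gate on live, lineage-negative, Flt3-negative cells expressing CD127, α4β7, Sca-1 and CD25, with ST2 as confirmation. One rehearsal without recipients will separate the main causes. Reanalyse a few hundred cells for purity, pass some through your spin and syringe and count the survivors with beads, and culture about 200 in IL-7 and IL-33 at 10 ng/ml each. Low recovery points to handling, while failure to expand within a week suggests damaged or wrong cells.

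If those checks pass, look at engraftment and detection. These hosts accept ILC2 progenitors without conditioning, but sublethal irradiation, around 4 Gy, can help. Confirm that they are CD45.2 and match the donors' background, and wait six weeks. Acquire the whole lung digest, stain for both CD45.1 and CD45.2, and include an uninjected knockout to show whether a handful of events is real. Check marrow and small intestine too, since donor cells may have settled there.

In the repeat, give two mice about 5,000 common lymphoid progenitors as a control for injection and host suitability. If only they engraft, give some ILC2 progenitor recipients intranasal IL-33, about 500 ng daily for three days, to expand a small graft, provided you don't need resting cells. If you simply need mice with lung ILC2s, transferring 100,000 culture-expanded ILC2s is more dependable.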